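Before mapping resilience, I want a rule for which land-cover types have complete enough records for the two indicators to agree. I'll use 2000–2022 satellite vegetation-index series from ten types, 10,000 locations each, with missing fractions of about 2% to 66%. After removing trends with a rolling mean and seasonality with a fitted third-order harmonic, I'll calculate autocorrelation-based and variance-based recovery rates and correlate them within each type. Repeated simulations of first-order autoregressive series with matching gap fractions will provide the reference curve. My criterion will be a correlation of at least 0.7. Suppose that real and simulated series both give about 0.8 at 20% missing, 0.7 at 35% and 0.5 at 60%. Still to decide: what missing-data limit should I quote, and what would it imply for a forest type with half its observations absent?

Let's put the three points on the board: 0.8 at 20% missing, 0.7 at 35% and 0.5 at 60%. Our criterion is met up to about 35%. Interpolating to 50% gives 0.7 minus 0.2 times 15/25, or roughly 0.58.

We should ask whether the gap fraction is enough to describe the problem. Real gaps cluster in cloudy or snowy seasons, which preserves a different number of consecutive pairs than random gaps would. Land-cover types also differ in noise and signal saturation, especially in dense forest. If those effects dominated, we would expect the real correlations to depart from the simple simulations. They match across the range, so missing data adequately explain the decline here. For our forest to pass, it would need to sit about 0.12 above that shared curve, and nothing given suggests that it does.

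We should also remember that both indicators come from the same residuals, so they can share a bias from detrending or measurement noise. That limits any claim that the recovery rates are accurate, but our rule concerns only their agreement.

We can quote a limit of about 35% missing observations, treating types near that value as borderline and applying it to this dataset and processing. A forest type with half its observations absent should give a correlation near 0.6 and fail the criterion, so we would mask it or flag it as unreliable on the map. That says its record is too incomplete, and implies nothing about whether the forest has low resilience.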